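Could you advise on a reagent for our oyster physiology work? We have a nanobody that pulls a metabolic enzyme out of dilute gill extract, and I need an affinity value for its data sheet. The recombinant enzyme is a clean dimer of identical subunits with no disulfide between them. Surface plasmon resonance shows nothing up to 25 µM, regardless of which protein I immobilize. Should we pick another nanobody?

First turn the chip-bound enzyme into monomers. Your epitope may lie between the subunits, accessible on free ones in extract but covered in both your assays.

On a lightly amine-coupled, low-density enzyme surface, inject 10 mM glycine for 30–60 seconds, trying pH 3 before approaching 2. Back in buffer, half the enzyme signal should remain. Only then does another nanobody titration settle anything. Label any affinity as applying to acid-dissociated enzyme. This remedy has been shown for only one pair, so make sure an irrelevant nanobody stays negative.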